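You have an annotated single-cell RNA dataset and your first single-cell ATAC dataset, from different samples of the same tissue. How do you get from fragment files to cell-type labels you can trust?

Cluster the ATAC data on its own, transfer labels from the RNA, and accept them only where the chromatin supports them. Signac with Seurat is a good first route.

- Filter each sample separately. Start with at least 1,000 to 3,000 fragments, Signac TSS enrichment above 2 to 3, and nucleosome signal below 4, then adjust to the distributions. Remove doublets with AMULET or scDblFinder.
- Call peaks with MACS2 or MACS3 and count every sample against one shared set, excluding blacklist regions. Calling peaks again per cluster recovers those specific to rare types.
- Run TF-IDF and LSI, then cluster on dimensions 2 to 30, since the first usually tracks depth. Add Harmony only if matching cell types split by sample.
- Calculate and log normalize gene activity over gene bodies plus 2 kb upstream, using the same gene annotation as the RNA.
- Find CCA anchors using 2,000 to 3,000 RNA variable genes and transfer labels, weighting by the ATAC LSI. Do broad types first, then repeat within lineages.

I'd trust a cluster when roughly 80 percent of its cells agree, prediction scores are mostly above 0.5, and pooled coverage shows several expected markers open. Appropriate motif activity in chromVAR and presence across samples add confidence. Scores alone aren't enough, because a type missing from the reference can be confidently assigned to its nearest relative. This is especially common when the RNA came from whole cells, since nuclei preparations recover different populations.

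Where the evidence disagrees, use a broader label or leave the cluster unassigned. If transfer is poor throughout, try scGLUE, which models peaks directly. ArchR is a better fit for hundreds of thousands of cells, and bridge integration is worth using if a public multiome dataset exists for your tissue.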